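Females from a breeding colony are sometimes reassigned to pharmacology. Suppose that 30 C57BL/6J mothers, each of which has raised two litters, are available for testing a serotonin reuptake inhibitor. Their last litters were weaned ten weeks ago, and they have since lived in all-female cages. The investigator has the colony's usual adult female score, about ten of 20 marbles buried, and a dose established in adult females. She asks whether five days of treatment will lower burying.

Motherhood complicates this assay when a lactating female is tested with her pups. She then buries almost nothing, and a decrease becomes measurable only after the litter is taken out. Her response to a dose may also differ from that of a nonlactating mouse. These females, however, finished nursing ten weeks ago. With neither lactation nor pups involved, the usual adult baseline and dose are reasonable starting points.

Randomly assign 15 mice to drug and 15 to vehicle. After the final dose, let each settle alone for 30 minutes on sawdust 5 cm deep. Lay out 20 marbles, wait 20 minutes, and have a blinded observer record how many are at least two-thirds hidden. The rule n ≈ 16 × (SD / difference)² shows that these groups give 80% power for a drop of roughly one standard deviation.

Compare the treated mean with the concurrent vehicle mean and give a confidence interval. Provided that controls bury freely and motor tests show no sedation, interpret the difference in the ordinary way.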